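Seeing bacteria grow poorly in succinate broth, a hasty reader blames succinate alone, since the buffer-only control grows well. Yet near pH 6, strong phosphate buffer can turn this acid from a mild stimulant into an inhibitor, possibly through increased ionic strength.

A chemist may similarly blame a fragile sugar for a poor phosphate coupling, when the solvent is consuming it. Pyridine surrounds the activated sugar in such excess that it can displace the phosphorus group. Bulkier lutidine is less able to attack. In both fields, the medium helps determine the outcome.

**Worked case**

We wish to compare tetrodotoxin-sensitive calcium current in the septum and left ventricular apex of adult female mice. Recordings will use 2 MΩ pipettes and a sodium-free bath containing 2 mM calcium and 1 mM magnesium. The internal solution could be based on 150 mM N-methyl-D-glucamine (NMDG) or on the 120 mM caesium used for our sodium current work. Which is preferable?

The choice concerns a component of the medium that dwarfs the measured species in concentration. Even a poor competitor becomes effective with that numerical advantage. As pyridine gains access to the sugar, caesium gains access to the sodium channel pore, through which it flows outward. As with the broth, the obvious control misses the problem: tetrodotoxin removes caesium and calcium currents together. The septum would read low, and the apex would appear to have no calcium current.

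Choose NMDG, which, like lutidine, is hindered by its size. It uncovers the smaller apical current that caesium efflux completely masks. Combine 150 mM NMDG with 4 mM Mg-ATP and 5 mM EGTA, and titrate to pH 7.3 with HCl. From −100 mV, step between −90 and −25 mV, subtract records in at least 10 µM tetrodotoxin, and compare current densities throughout that range.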